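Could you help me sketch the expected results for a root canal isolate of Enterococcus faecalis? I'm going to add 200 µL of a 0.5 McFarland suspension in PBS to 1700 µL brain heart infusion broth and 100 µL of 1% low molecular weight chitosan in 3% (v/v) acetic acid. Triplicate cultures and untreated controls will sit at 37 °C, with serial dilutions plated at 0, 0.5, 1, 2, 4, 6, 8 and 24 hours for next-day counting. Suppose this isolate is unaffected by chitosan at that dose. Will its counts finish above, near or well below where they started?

The final volume is 2 mL, so each treated culture contains 0.5 mg/mL chitosan and 0.15% acetic acid, about 26 mM. A 0.5 McFarland suspension holds roughly 1.5 × 10⁸ CFU/mL, giving a starting count near 1.5 × 10⁷. With chitosan assumed inactive, the outcome depends on what the acid does.

Acetic acid can kill when enough of its undissociated form enters cells. In water, this concentration would give a pH near 3.2, with almost all the acid undissociated. Here, however, the broth supplies roughly 15 mM phosphate along with abundant peptides, so the pH should settle at roughly 5 to 6. At pH 5.5, with a pKa of 4.76, only about 4 mM remains undissociated. E. faecalis is acid tolerant, grows down to about pH 4.5 to 5, and survives below that. Substantial killing within a day would probably require a pH near 4 or lower and many times more undissociated acid, which this mixture is unlikely to provide.

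A smaller effect does remain in the comparison. Untreated controls lack the acid, so its influence does not cancel. The treated cultures begin with much of their buffering spent, and should grow more slowly and reach a limiting pH at a lower density as they ferment glucose. That gap could be mistaken for inhibition by chitosan. A control receiving 100 µL of 3% acetic acid alone would identify it, and should overlap the chitosan curve for this isolate.

The counts should finish above where they started. As a rough sketch, the untreated curve rises from 7.2 log CFU/mL to about 9 by 6 to 8 hours. The treated curve stays nearly flat for the first hour or two, then climbs more slowly to around 8 to 8.5 by 24 hours.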